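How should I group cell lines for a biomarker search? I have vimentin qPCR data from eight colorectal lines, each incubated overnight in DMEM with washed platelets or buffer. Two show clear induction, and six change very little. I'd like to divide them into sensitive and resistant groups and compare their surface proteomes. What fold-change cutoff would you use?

Hold off on a cutoff, because those resistant labels may reflect your medium. Its calcium can blunt induction, probably through premature platelet activation. Retest the lines with 0–3.5 mM EGTA, added right before platelets, alongside buffer and TGF-β controls. Expect any benefit near 2 mM, about equal to DMEM's calcium, and possible loss of induction beyond 3 mm. Generality across lines is unproven, so compare each against zero EGTA. Classify at a dose that maximizes induction while sparing controls and attachment, and check baseline vimentin, since high starting expression also compresses fold changes.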